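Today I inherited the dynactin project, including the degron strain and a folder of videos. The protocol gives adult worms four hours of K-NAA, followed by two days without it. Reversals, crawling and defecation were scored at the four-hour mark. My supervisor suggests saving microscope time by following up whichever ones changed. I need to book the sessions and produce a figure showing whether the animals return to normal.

Behaviour can hold up for hours after a protein has gone, and removing auxin does not promptly replace that protein. My four-hour treatment could mean days of depletion. Something normal in these videos might fail tomorrow, even as something else improves.

I will first book a continuous-exposure series spanning 1 to 24 hours in age-matched adults, since delays depend on both behaviour and stage. Comparing each onset with how long dynactin stays low will show me where late decline is plausible. All three assays stay, with matched controls, at removal and on both following days.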